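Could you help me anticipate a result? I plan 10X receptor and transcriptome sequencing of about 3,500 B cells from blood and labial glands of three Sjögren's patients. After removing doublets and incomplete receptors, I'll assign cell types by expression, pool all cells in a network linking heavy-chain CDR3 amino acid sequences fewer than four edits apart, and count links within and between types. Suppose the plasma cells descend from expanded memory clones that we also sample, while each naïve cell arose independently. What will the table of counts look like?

Each CDR3 starts in one rearrangement and passes to that cell's descendants. Class switching preserves it, while hypermutation alters it, so some relatives will drift beyond three edits, although many will remain within reach. Sampling, dissociation and capture then leave cells behind, particularly fragile plasma cells. That reduces links, but you have stipulated that the related memory clones are sampled.

In the droplets, abundant plasma cell RNA can reach other cells and lend them a false receptor. Cell calling and your doublet and completeness filters should leave this a minor contribution. It would show up as apparently naïve cells carrying a plasma clone's exact mutated sequence.

At matching, unrelated heavy chains could be joined by chance. You have at most about six million pairs, so an illustrative rate of one in 100,000 would give roughly 60 false links. These will favour short CDR3s, since unrelated sequences of typical length differ at far more than three positions. By comparison, just one clone with five memory and twenty plasma cells gives up to 10 memory–memory, 100 memory–plasma and 190 plasma–plasma links. Chance is unlikely to explain that pattern, and shared V and J genes and light chains can confirm it.

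You should see substantial plasma–plasma, memory–plasma and memory–memory counts, with a sparse background in all entries involving naïve cells, including naïve–naïve. Memory–plasma should dominate the between-type counts. Plasma–plasma will probably be largest overall if those cells are the most expanded, because links grow roughly with the square of clone size. Dividing by the possible pairs in each entry will make the contrast clearest.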